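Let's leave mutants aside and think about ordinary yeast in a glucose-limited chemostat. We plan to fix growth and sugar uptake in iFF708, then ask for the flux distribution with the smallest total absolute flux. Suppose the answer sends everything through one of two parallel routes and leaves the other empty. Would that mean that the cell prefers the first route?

It would mean that the route is cheapest, or tied for cheapest, as the equations are written. Multiply the coefficients along the empty route by a hundred. It now moves the same material with a hundredth of the flux, and our objective charges a hundredth of the price. Rescaling really can reroute flux under total-flux minimization in this model.

So put your result to the test. Give a few reactions on the two routes different multipliers, from 0.01 to 100, and divide their bounds, and any reference fluxes, by those multipliers. Solve again, convert back, and compare each route's range at the optimum. If the ranges shift, the apparent preference depended on notation.

What stays fixed? Coefficient times flux does. Add that up over the reactions producing a metabolite, treating each direction separately, and you have its turnover. When you need a scale-independent comparison with a reference state, minimize the summed absolute changes in turnover, remembering that consistency alone doesn't make it true. For our chemostat, run the rescaled model before claiming any preference.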